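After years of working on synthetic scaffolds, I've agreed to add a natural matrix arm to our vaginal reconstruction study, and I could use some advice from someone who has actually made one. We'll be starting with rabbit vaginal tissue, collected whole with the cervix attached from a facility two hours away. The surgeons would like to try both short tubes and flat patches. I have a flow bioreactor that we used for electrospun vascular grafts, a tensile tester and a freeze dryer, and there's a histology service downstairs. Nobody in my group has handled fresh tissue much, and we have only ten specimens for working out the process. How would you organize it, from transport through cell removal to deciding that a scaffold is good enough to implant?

Ship in PBS with antibiotics on wet ice. That day, trim, mark orientation, remove the cervix and save an untreated ring from each. Allocate four specimens to development and six to confirmation, freezing until needed.

Shake short tubes on loose perforated supports in 1% Triton X-100 for 24 hours, then 2% deoxycholate for 24. Rinse, treat with DNase and wash for three days. Try 0.5% SDS or gentle bioreactor flow if nuclei persist. Open tubes afterwards for patches, disinfect with 0.1% peracetic acid for two hours, rinse and refrigerate wet.

Before implanting, require no visible nuclei, DNA below 50 ng/mg dry weight, intact layers, near-native tensile and suture strength, and passing sterility, endotoxin and cytotoxicity tests. Have your surgeons suture an early piece.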